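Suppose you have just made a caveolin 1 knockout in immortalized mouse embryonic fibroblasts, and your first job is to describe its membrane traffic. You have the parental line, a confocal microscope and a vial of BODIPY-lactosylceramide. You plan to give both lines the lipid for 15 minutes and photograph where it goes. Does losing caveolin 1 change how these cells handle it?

Those photographs could look identical and still hide a defect. In some lines of this kind, knockouts accumulate added glycosphingolipid in late endosomes or lysosomes after hours of loading, although early uptake looks normal. So give both lines 5 µM albumin-complexed probe for 3 hours at 37 °C, wash, and chase for 1 hour. Image live with LysoTracker and score overlap blind, keeping your 15-minute dishes as controls. Labs disagree on this result, so try it in your own pair first. If extra knockout overlap appears only after the long load, make that your assay.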